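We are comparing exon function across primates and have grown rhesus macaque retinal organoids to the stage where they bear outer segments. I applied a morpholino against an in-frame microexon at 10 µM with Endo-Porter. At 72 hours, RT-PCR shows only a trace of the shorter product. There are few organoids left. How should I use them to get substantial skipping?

The usual move is to increase the concentration and retest at 72 hours, but that risks toxicity, from about 25 µM, while missing a slow response. Mature human organoids can take a month to reach around one-third skipping after one dose, or beyond half when dosed weekly. That guide is tentative, especially for macaque, so check it as you go. Give 10 µM weekly, monitor LDH release, and measure 100 × skipped / (skipped + full-length) at weeks two and four against age-matched control-oligo organoids. If it remains low, prolong treatment first.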